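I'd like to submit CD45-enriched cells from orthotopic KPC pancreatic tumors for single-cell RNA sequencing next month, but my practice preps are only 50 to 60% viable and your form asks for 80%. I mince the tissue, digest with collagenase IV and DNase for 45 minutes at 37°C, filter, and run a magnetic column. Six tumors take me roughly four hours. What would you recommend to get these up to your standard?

My best bet is the four hours of processing, since cells deteriorate quickly in enzyme-rich pancreatic tissue. Work in batches of two or three, or recruit a helper, aiming for under two hours with everything on ice except the digest.

Then address these, in order:

- Trim away necrosis and normal pancreas, which contribute dead cells and proteases. Harvest smaller tumors if your design allows.
- Make the digest gentler. Try 25 to 30 minutes with 1 mg/mL collagenase IV, 0.1 mg/mL DNase I and 0.1 to 1 mg/mL soybean trypsin inhibitor. Quench with cold medium containing 10% FBS.
- Reduce handling damage with wide-bore tips and spins at 300 to 400 g for five minutes.
- Add magnetic dead cell removal before CD45 selection, because dead cells bind beads nonspecifically. Use the kit's buffer, as annexin-based binding needs calcium, and expect some cell loss.

On one practice tumor, measure viability with AO/PI after digestion, after the column and after an hour on ice. Trypan blue can score debris as dead cells. A low first reading implicates the tissue or digest, while later drops implicate the column or waiting.

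If you remain below 80%, sort live CD45-positive cells through a 100 µm nozzle instead of using columns. Bring them promptly on ice in EDTA-free PBS with 0.04% BSA.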